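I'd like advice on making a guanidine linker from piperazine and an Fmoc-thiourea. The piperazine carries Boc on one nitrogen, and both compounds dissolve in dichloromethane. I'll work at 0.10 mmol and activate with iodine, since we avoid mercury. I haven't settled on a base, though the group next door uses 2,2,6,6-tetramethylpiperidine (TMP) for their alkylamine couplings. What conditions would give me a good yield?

People usually fear that piperazine will react at both ends, but your Boc group prevents that.

The real question is whether an auxiliary reagent belongs to the same chemical class as your substrate. When several consumers live off one small supply, each gets less than it would alone. Microbiologists see something like this when a bacterium signals across agar to a fungus. Dense fungal growth hardly makes any pigment, possibly because too little signal reaches each cell.

Your small supply is the carbodiimide formed from the thiourea. Borrowing TMP would put another secondary amine beside the piperazine, and any share that it took would come out of your yield. You might then abandon a perfectly good linker.

That is just what happens with a morpholino NH. TMP looks too crowded to attack, yet its adducts are the main side products, and using less still leaves it competing. Choose N-ethylmorpholine, which is tertiary and can't form a stable guanidine. With morpholinos, a large excess gives more product and doesn't remove Fmoc.

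Treat your first piperazine run as a pilot. Dissolve 0.11 mmol of the amine in 2–4 mL of dry dichloromethane, add 30 mg of iodine and 127–253 µL of N-ethylmorpholine, and then add the thiourea. Sample at 15, 30 and 60 minutes, looking for a neutral mass of thiourea plus amine minus 33.99 Da.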